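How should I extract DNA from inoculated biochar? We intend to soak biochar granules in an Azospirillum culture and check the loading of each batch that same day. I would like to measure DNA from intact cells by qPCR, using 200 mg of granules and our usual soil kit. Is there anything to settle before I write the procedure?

Your qPCR will count only the DNA that makes it out of the granules. In soil, compost, sludge and sediment, separating freshly added bacteria before bead-beating averages better recovery than whole lysis. Labs don't all agree, and biochar needs testing.

Wash with PBS-EDTA, then trypsin followed by inhibitor. Take each supernatant after a 500×g spin and pellet the pool at 10,000×g. Try that pellet with and without granules, since returning solids helps in soil but can ruin sediment recovery. Compare triplicate 16S yields against washed granules lysed whole, and write up the winner.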